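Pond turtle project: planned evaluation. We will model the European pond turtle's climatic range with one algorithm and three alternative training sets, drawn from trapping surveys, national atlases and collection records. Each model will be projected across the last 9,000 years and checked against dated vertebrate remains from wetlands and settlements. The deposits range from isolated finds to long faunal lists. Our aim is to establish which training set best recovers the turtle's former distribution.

Thresholds will maximise sensitivity plus specificity on modern data, after which all predictions will be frozen. Each deposit will enter every time slice its dates overlap. We will first score all deposits for sensitivity, specificity, AUC, precision and the true skill statistic (TSS, sensitivity + specificity − 1).

Keeping only long faunal lists might seem a fairer test, because short lists easily miss a turtle. However, in hartebeest hindcasts tested on Holocene African faunas, removing species-poor sites lowers specificity, TSS and AUC and tends to raise sensitivity and precision, while differences among training sets persist. For turtles we will treat a decline as possible without counting on it.

Filtering will therefore serve to test the stability of our comparison. We will raise the minimum richness one species at a time, provisionally to five, and rescore at each step. Site counts and turtle prevalence will accompany the scores, since higher prevalence alone can lift precision.

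We will publish the unfiltered and filtered results together, compare models within each cutoff, and name a preferred training set only where its advantage persists through the series.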